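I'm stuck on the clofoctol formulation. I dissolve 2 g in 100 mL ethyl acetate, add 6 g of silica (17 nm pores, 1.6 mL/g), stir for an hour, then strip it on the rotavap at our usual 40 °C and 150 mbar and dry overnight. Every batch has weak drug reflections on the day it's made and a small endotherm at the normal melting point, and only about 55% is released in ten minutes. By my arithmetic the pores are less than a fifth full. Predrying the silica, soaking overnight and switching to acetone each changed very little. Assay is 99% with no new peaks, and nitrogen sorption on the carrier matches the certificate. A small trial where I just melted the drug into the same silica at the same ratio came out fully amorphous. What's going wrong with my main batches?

Most likely the 40 °C strip is letting the drug crystallise outside the pores. They hold only about 10 mL of your 100 mL, and cool solution probably saturates before the drug is adsorbed. The normal melting point fits that, and your melt trial shows capacity is fine.

1. Evaporate the same mixture vented at atmospheric pressure, boiling at 77 °C, to keep the drug dissolved longer. A hotter bath under vacuum won't do, since pressure sets the boiling temperature. Once no liquid is visible, dry below 10 mbar for 30 minutes and check residual solvent. Clofoctol may not respond, so compare diffraction, DSC, release and purity with a 40 °C batch.
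2. Or switch to melt loading, at about 100 °C for 30 to 60 minutes, remixing once. Try an existing batch first, as it could rescue your material. Recheck purity afterwards.
3. Or add the 2 g dropwise in portions of ethyl acetate no larger than 7 mL, mixing well and drying between them.

If release stays slow once it's amorphous, check wetting and sink conditions in your medium.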